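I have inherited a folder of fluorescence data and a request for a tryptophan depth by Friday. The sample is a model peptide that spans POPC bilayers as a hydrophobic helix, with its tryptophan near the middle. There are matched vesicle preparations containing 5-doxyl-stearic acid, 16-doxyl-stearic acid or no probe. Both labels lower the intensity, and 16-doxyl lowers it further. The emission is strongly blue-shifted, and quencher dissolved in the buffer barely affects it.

I should use conventional depth analysis and assign this tryptophan to the hydrocarbon core. The case that would stop me is a peptide tethered by a lipid tag and quenched by 16-doxyl alone. There, the residue can be sitting in water, with the flexible probe probably looping up to meet it, and no depth follows from the data.

My peptide crosses the membrane through its own hydrophobic residues, carrying the tryptophan in with it. The shallow probe quenches too, as it usually does for a buried residue, and the blue emission and poor access from water agree. I have no reason to suspect a surface location.

I will subtract the vesicle blanks and calculate I₀/I for each label, dividing the probe-free intensity by the intensity with probe. Comparing those values at equal membrane loading tells me which label the residue lies closer to. Since 16-doxyl is stronger, Friday's report will put it toward the bilayer center. I will call the position approximate, because both the helix and the labels move.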